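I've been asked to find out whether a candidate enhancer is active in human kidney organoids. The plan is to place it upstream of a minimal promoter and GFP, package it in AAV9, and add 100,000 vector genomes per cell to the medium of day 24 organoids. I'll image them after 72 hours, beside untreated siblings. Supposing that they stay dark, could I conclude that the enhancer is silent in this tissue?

I would be reading an absence of signal at the end of two steps, delivery and expression, while taking the first on trust. A carrier that has earned its reputation in one setting can do very little in another, and a message that never arrives looks just like one that arrives and is ignored.

My carrier is AAV9, whose good name comes from animals. In culture it often performs poorly, and in kidney organoids it can give no visible fluorescence at this dose and time. Darkness would therefore tell me almost nothing, and I might discard a perfectly good enhancer. Untreated siblings wouldn't expose the mistake, since they would be dark too.

The capsid to start with here is AAV6, which gives fluorescence across nearly the whole organoid. Receptor use may explain the difference, though that is untested, and the kidney evidence is thin. So I'll first put one constitutive GFP cassette into AAV6, AAV2 and AAV9, dose each at 100,000 genomes per cell, and compare them at 72 hours. I'll section the organoids to check that the cells I care about are labelled. Then I'll package the enhancer in the best capsid, which should be AAV6, and run the constitutive version alongside it.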